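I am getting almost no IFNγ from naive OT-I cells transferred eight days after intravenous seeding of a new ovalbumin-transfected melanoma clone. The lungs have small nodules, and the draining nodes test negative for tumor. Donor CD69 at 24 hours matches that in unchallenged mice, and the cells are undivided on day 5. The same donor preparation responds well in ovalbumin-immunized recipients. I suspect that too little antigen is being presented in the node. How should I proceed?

Most people would start by checking antigen expression, and here that is right. Low IFNγ is wrongly blamed on antigen shortage when T cells have raised CD69 and divided but failed to finish differentiating, as can happen with small established melanomas and uninvaded nodes. Your cells show neither sign of recognition, although they respond to immunization. That supports antigen ignorance.

1. Measure ovalbumin transcript and protein in the cultured clone and in excised nodules, to detect weak expression or loss in the mouse.
2. Sort dendritic cells from draining nodes and culture them with dye-labeled OT-I cells, with and without added peptide. A response only with peptide supports insufficient presentation of tumor antigen.
3. If expression is low, choose a higher-expressing clone and repeat the same day 8 transfer with the same controls.

Keep both the 24-hour CD69 stain and the five-day IFNγ assay in that repeat. Different groups have seen different outcomes with established tumors, so check whether restoring recognition also restores function in yours.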